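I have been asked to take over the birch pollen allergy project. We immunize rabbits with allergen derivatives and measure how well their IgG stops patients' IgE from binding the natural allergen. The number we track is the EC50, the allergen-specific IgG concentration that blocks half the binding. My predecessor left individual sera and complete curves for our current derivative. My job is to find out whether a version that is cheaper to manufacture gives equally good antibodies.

Most people would immunize with the cheaper version alone and thaw the old sera for comparison. That would take care of assay drift, but I could never tell a vaccine difference from a difference between batches of rabbits. Potency per microgram of specific IgG can move two- to threefold between cohorts on an identical regimen. The evidence is slim and concerns parasite inhibition, so I will have to see whether allergen blocking behaves similarly.

My main decision, then, is to immunize with the current derivative again, following its original regimen. I will randomize one shipment among both derivatives and negative controls, with the same facility, dosing period and wait from last dose to bleed.

Before ordering, I will fix an equivalence margin and estimate s, the between-rabbit standard deviation of log EC50, from the old curves. I need enough rabbits per group, n, to bring t × s × √(2/n) well under the log of that margin, where t is Student's critical value.

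All samples will go through one ELISA run on tag-free allergen, with units converted to mass by regression against affinity-purified specific IgG. Then I will titrate each rabbit's purified IgG, spreading the groups evenly over the plates. My predecessor's samples will run individually as their own bridging group.

Multiplying each well's total IgG by the rabbit's specific-to-total ratio gives me its specific IgG concentration. A four-parameter logistic fit against log concentration gives one EC50 per rabbit. Any animal that never gets near 50% goes down as a lower bound.

I will calculate the geometric mean ratio from the new animals only, and claim equivalence only if its confidence interval fits inside my margin.

The old sera answer two other questions. If their values have moved, I suspect drift or storage damage. If they hold steady but disagree with my fresh current-derivative group, I suspect the cohort or vaccine lot.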